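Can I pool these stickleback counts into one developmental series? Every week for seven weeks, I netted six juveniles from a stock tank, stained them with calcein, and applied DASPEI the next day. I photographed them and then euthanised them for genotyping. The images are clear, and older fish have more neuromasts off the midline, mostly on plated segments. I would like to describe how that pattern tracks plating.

Yes, go ahead. Weekly DASPEI data become doubtful when the same stickleback is restained, because labelling reportedly turns unreliable. Laboratories' results on that are mixed, so check against stage-matched, first-time siblings if you ever reuse animals. Your fish were euthanised after one session, which means every count comes from a first exposure and that concern does not apply.

Order the fish by plate count and tabulate plate presence against neuromast position for each segment. You can report the pattern you see as a developmental sequence inferred across individuals.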